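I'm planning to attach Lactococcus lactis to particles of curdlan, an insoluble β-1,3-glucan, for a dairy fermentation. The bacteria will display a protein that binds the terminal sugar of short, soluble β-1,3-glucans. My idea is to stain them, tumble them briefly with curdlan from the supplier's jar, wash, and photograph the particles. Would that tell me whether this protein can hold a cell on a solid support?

Add a second preparation of curdlan, partly digested, before you trust an empty photograph. The reason comes from baker's yeast displaying Cea1A, a protein that recognizes chitin chain ends. Those cells show no specific adhesion to untreated New England Biolabs chitin beads in a short assay, but attach efficiently after limited chitinase treatment. Whether that carries over to your bacteria and polymer is an open question. If it does, your plan would make a functional protein look useless.

Set aside some curdlan and expose the remainder to an endo-β-1,3-glucanase, which cuts within the chains. Sample at several times while the particles are still intact. Wash thoroughly, since dissolved sugars could occupy your protein. Then test displaying and non-displaying bacteria on every preparation, counting attached cells on particles of similar size.

If the control bacteria stick too, reduce that background first. If nothing sticks, adjust the digestion and check display, buffer requirements and binding to the soluble glucan. Specific attachment to untreated curdlan means you can omit the enzyme. If it appears only after digestion, confirm that soluble glucan competes and continue with digested particles.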